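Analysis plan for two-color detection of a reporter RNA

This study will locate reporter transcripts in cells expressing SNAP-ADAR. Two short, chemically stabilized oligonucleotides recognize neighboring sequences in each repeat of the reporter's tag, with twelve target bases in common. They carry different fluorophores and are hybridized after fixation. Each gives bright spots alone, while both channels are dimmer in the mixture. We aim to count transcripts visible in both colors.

We will treat the dimming as probable competition and move one probe to a non-overlapping sequence. Shared bases need not hinder short editing guides in living cells, which apparently depart and leave a lasting edit. These probes give a signal only while bound, so both need their own space.

We will validate the replacement alone, then compare background-subtracted spot intensities for single and mixed probes at unchanged per-probe concentrations and imaging settings. Once mixing preserves both signals, we will count two-color spots, correcting for bleed-through and chance coincidence.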